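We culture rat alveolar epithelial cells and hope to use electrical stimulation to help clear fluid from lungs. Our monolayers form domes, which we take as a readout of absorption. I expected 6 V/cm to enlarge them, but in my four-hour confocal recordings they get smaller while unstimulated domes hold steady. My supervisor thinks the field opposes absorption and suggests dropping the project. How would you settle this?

Keep the project until you have measured domes in a motionless sheet. Fields can drive collective cell migration, which may open a dome's edge and make inward transport look like fluid loss.

On flat cultures at 6 V/cm, adjust the PI3K inhibitor LY294002 until drift along the field vanishes. Bracket 25 µM, remembering that overshooting can reverse the drift. Remove any silicone stencils, give an hour's pretreatment and hold the concentration constant during perfusion. Image stimulated and sham cultures, with and without inhibitor, at least every ten minutes.

Then measure cell speed beside each dome, since adding drug does not guarantee local arrest. Fix one threshold from sham movement while blind to volume, and list faster domes separately. Compare the remaining domes with inhibitor-treated shams, scaling each to its starting volume.

Growth that emerges as movement fades would support absorption, especially if ouabain weakens it. Continued shrinkage suggests outward flow only once leaks are also ruled out. This approach rests on one kidney line and one drug, so your lung cells need these checks.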